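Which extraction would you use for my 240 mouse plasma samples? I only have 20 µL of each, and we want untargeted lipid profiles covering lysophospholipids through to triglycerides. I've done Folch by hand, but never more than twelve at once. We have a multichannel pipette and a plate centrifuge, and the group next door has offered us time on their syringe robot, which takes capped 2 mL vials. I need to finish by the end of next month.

I'd use a single-phase butanol/methanol extraction in 96-well plates. It recovers lysophospholipids through to triglycerides well, has no layer to collect, and suits your multichannel and centrifuge. Allow two or three days for extraction.

1. Randomize the samples across four solvent-resistant polypropylene plates, balancing study groups. Pool about 3 µL from each sample for QCs, and include six to eight QCs and two water blanks per plate.
2. Thaw on ice and transfer 10 µL of plasma per well, freezing the remainder.
3. Add 100 µL of 1:1 1-butanol/methanol containing 5 mM ammonium formate and internal standards covering your main classes. Prepare one batch for the study, and pre-wet the tips for consistent volumes.
4. Seal with heat-seal foil or a compatible mat, since adhesives can leach. Shake for a minute, then bath sonicate for 60 minutes near room temperature.
5. Spin for 20 minutes at 3,000 to 4,000 g, or your rotor's limit, at about 20 °C, because chilling can reduce triglyceride recovery.
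6. Transfer 70 to 80 µL to a fresh plate and inject 1 to 2 µL directly onto your reversed-phase column, running a QC every ten samples. Store waiting extracts at −80 °C, then warm and sonicate them before injection.

Try spare plasma this week, comparing six replicates with your Folch. Look for similar class coverage, CVs below about 20% for most lipids, clean blanks and sharp lysophospholipid peaks. If early peaks are distorted, inject less.

Without a sonicator, isopropanol precipitation, using about nine volumes with thorough shaking, is a good alternative. I'd only borrow the robot if the pilot shows troublesome ion suppression or you need to concentrate the extracts. In that case, use MTBE, which removes more salt and puts the lipids in the top layer. Cap the robot's vials with plain PTFE discs, since vortexed MTBE leaches siloxanes from pierced silicone-backed septa, and use a conical side-port needle to avoid coring them. The discs don't reseal, so keep the vials cold and process them promptly.

Book the LC-MS now, since at 20 minutes per injection you'll need four to five days per polarity.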